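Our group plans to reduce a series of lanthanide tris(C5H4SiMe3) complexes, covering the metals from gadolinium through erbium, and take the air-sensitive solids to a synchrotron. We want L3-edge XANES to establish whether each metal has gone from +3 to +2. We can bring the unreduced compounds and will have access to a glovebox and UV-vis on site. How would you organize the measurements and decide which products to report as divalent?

Organize the visit around a shoulder on the low-energy side of the white line. These metals accept the electron into 5d, which affects the 2p core far less than a 4f electron does. The main peak will fall by 1 eV or less, and anyone waiting for the familiar 7–8 eV will mistake successful reductions for oxidized material.

First, prepare three mounts per metal: the product, the unreduced compound and a 1:1 mixture. Record each product's UV-vis spectrum beforehand. Scan all three mounts against a common calibration foil, under vacuum at 8–100 K with the beam unfocused. Keep all of those precautions, since the related Sm(II) complex survives only seconds in a focused beam under argon at room temperature.

Second, calculate second derivatives using one energy grid and one smoothing setting. Your assignment rests mainly on this step. Look 2–3 eV below the white line, where the trivalent shoulder produces an additional minimum. Expect it to be shallower in the mixture and missing from a reduced product. It may disappear because a 2p→5d transition shifts beneath the main peak, or because occupying 5d weakens that transition. Read the comparison qualitatively, as a product without the minimum can still contain some Ln(III).

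Third, recover the scanned material without admitting air and repeat the UV-vis. Look for the same bands, but allow latitude in their intensities. You will lose solid in handling, the diluent will scatter, and insoluble decomposition products will not register.

Fourth, open a scanned portion to air and measure it again. The white line should rise to the trivalent position, a move of about 0.5 eV for holmium. Air does not necessarily give back your starting compound, so count the minimum as a sign of air damage only if this treatment produces it.

Start with holmium, for which both controls are known to be usable, and report each product as mainly divalent when its minimum is missing and the two controls concur.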